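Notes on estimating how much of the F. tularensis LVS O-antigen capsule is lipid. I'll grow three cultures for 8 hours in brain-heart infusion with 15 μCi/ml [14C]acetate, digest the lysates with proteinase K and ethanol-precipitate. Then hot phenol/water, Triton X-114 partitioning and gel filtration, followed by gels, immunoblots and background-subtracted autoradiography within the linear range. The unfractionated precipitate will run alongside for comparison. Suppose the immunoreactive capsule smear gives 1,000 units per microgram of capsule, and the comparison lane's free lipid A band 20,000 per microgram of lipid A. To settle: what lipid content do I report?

The tempting calculation is 1,000 divided by 20,000, or 5% lipid A equivalents by mass. But the autoradiograph responds to carbon-14 in any chemical form, so I need to ask what a capsule with no lipid would show.

Acetate becomes acetyl-CoA, which supplies both fatty acids and the N-acetyl groups of amino sugars. Rich medium should limit labelling of sugar backbones, but it doesn't close that direct route. This O-antigen repeat contains two GalNAcAN residues, one QuiNAc and one Qui4NFm, giving three acetyl groups in about 790 daltons. Those groups are covalently attached and stay with the polymer through protease, phenol, detergent and gel filtration.

Is that enough to matter? Roughly, the capsule has six acetyl carbons per 790 daltons, while lipid A has about 70 acyl carbons per 1,700 daltons. If both draw on similarly labelled acetyl-CoA, lipid-free capsule would have nearly a fifth of lipid A's activity per microgram, or roughly 3,700 units. The actual labelling could differ, but acetyl groups labelled only about a quarter as strongly would explain my entire signal. I would see a radioactive, immunoreactive smear even with no lipid present.

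Residual LPS could also contribute, since it shares the O-antigen epitopes. Triton partitioning and gel filtration should reduce it, but even its complete removal would leave the acetyl problem.

I would report no lipid content from these numbers. The capsule has 5% of lipid A's specific radioactivity, which is compatible with either no lipid or a small anchor. To measure lipid, I'd hydrolyse purified capsule strongly enough to release ester- and amide-linked fatty acids, then quantify them by GC-MS with an internal standard, a process blank and a check for LPS carryover. If I use the label instead, I must separate long-chain fatty acids from released acetate before counting.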